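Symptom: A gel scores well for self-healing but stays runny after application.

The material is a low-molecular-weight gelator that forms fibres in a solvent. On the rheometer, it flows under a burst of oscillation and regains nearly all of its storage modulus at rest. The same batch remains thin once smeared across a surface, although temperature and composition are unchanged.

The customary test stops at or below 100% strain and accepts G″ above G′ as proof of breakdown. That only demonstrates flow. Even at fifty times the crossover, enough network may remain to reconnect, whereas smearing can damage it lastingly.

Remedy: Step from 100% to 700% in increments of 100%, holding each for 3 minutes and following it with 30 minutes at a linear strain. Divide every recovered G′ by the original baseline. Verify any collapse on fresh material with roughened plates, and report both mild and severe recovery. Treat 700% as a starting ceiling, since thresholds vary.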